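A protein chemist would assume that boiling in detergent ends a reaction. Yet I read that SpyCatcher and SpyTag, two proteins that bond permanently, can apparently keep joining in stored, boiled samples, possibly because one refolds. A later gel then overstates their coupling.

Mouse blood on ice is similarly deceptive. Within a couple of hours it can lose most of its plasma arginine while ornithine climbs, probably through the enzyme arginase. In both cases, a step trusted to preserve the sample leaves it free to change.

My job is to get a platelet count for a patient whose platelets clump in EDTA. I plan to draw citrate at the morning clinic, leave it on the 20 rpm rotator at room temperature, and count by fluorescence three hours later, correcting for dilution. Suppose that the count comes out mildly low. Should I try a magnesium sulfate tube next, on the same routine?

I too would be trusting a preservative through a long wait, during which the starting material can be used up. Anticoagulant is my detergent or ice, single platelets are my arginine, and clumps are the product. The count will err downward, and I could label a normal patient thrombocytopenic.

The match fails on one point, because movement matters here as well as time. Three hours of gentle rotation costs citrate about 30%, roughly twice the loss at rest and beyond the customary 10–20% allowance. Dividing by 0.70 would give me a rough estimate, probably normal. Magnesium sulfate loses about a third on the rotator but almost nothing standing. So I'll switch tubes and routine together, keeping the new tube upright and still, and inverting it only at collection and just before counting. These figures apply to people without initial clumps, so I'll also check the wait against an immediate count for this patient.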